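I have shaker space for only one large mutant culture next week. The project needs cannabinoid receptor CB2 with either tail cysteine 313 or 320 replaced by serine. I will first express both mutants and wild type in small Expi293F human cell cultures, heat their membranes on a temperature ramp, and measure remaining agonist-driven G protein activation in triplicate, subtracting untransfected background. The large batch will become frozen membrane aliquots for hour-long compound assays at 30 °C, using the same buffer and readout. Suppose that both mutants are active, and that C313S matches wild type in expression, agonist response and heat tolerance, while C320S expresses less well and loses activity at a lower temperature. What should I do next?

The signal here is agonist-driven G protein activation left in heated membranes, minus the untransfected background. That requires both a working receptor and a working G protein, so could the ramp be reporting the G protein's failure instead? If the G protein is present during heating, it could cap the apparent tolerance and hide a small difference between C313S and wild type. But a shared cap would not explain C320S failing earlier. And the compound assays need that same receptor and G protein partnership, in the same buffer, so its survival is the relevant property.

Could C320S look fragile merely because there is less of it? Possibly, since a smaller signal reaches background sooner, and spare receptors can mask early losses in a better-expressing sample. That would matter for a claim about how cysteine 320 stabilises the protein. Would it change which mutant to grow? No, because lower yield and lower stability both favour C313S.

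What about losing a lipid anchor? Tail cysteines in these receptors can be palmitoylated, which can influence trafficking and coupling. However, human cells can make that modification, and C313S has matched wild type in expression and agonist response in those cells. Whatever the substitution removes, it has no evident cost for this use.

That leaves the step from a brief ramp to thawed aliquots spending an hour at 30 °C. Inactivation depends on time as well as temperature, so I cannot calculate an assay lifetime from the ramp. Still, the receptor stays in its membrane, without detergent, seven degrees below the usual culture temperature, and unfolding slows as temperature falls. Frozen membranes and hour-long incubations at 30 °C are routine for CB2, and nothing here suggests that C313S would cope worse than wild type.

I would give next week's shaker space to C313S, grow it in Expi293F under the pilot conditions, and prepare the frozen aliquots as planned. On those results, I am confident it is the right choice.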